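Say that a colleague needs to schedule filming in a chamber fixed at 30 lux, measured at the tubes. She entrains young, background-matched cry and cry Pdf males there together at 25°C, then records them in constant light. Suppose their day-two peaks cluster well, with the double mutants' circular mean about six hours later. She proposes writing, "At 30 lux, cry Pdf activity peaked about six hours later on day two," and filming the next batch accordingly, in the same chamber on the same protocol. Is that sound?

Yes, her comparison supports both the sentence and the schedule.

A single light level becomes a problem when someone uses it to say which way loss of PDF signaling shifts activity in general. In flies that also lack CRY, the peak in constant light depends on brightness, and a cry Pdf delay in dim light can become an apparent advance in bright light. The cry controls hardly move, so they would not reveal this.

Her claim, however, concerns activity at 30 lux, and the filming will take place under that same light. How the flies would behave in a brighter chamber has no bearing on when to start the camera. The rest of her approach is suitable too. The backgrounds match, the groups run together, and she reads clustered peaks before the double-mutant rhythms fade.

She should keep the sentence as written and center each genotype's day-two filming on its own mean peak, with the cry Pdf session about six hours after the control session.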